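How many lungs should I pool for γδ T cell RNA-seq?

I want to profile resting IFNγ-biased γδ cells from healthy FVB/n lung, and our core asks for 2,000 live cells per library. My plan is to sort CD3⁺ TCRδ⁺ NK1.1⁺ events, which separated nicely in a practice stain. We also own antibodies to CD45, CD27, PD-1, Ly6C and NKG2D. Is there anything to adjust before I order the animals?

Change the collection gate to CD27⁺ before working out animal numbers. NK1.1 earned its reputation in C57BL/6J mice, where it is higher on CD27⁺, IFNγ-biased cells. FVB/n mice show the opposite pattern, with more on CD27⁻, IL-17-biased cells, particularly Vγ6⁺ cells. Those form the largest γδ subset in lung, so your libraries would probably represent mainly IL-17-biased cells, however nice the staining looks.

Here is how I would proceed.

1. Budget about 5,000 sorted γδ cells per lung, of which only a minority will be CD27⁺. Measure that fraction, f, in a pilot. You need roughly 2,000 / (5,000 × f) lungs per library, rounded up, plus a margin for checks.
2. Gate on viable single lymphocytes that are CD45⁺, CD3⁺ and TCRδ⁺.
3. Draw the CD27 cutoff from a sample containing every stain except CD27.
4. Take all CD27⁺ cells, and bank the CD27⁻ cells for comparison. Adding an NK1.1 requirement has no proven advantage in FVB/n, costs cells, and may favor stray Vγ6⁺ cells.
5. Check that the product has few CD3-bright, PD-1-high events, since these suggest Vγ6⁺ carryover.
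6. During the pilot, treat aliquots of kept and discarded fractions with PMA, ionomycin and brefeldin A for three hours. Stain them for IFNγ and IL-17A, leaving the cells for sequencing unstimulated.

Of your other antibodies, NKG2D will not help, because it is higher on CD27⁻ cells in either strain. Ly6C might, as Ifng and Tbx21 transcripts concentrate in CD27⁺ cells expressing Ly6c2. Adopt it only if step 6 shows a gain worth the lost yield.

The evidence behind the reversal is still small, so plot NK1.1 against CD27 yourself, ideally alongside a C57BL/6J lung. Also expect some Ifng in the CD27⁻ libraries, because the division is imperfect.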